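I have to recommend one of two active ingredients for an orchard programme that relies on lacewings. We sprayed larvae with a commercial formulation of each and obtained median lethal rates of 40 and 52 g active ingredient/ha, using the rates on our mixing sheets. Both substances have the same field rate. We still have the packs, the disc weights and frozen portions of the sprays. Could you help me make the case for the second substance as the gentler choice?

Rates calculated from a label inherit any gap between declared and actual content, and that gap can reach a quarter or more in either direction. If your second product were a quarter weak, its 52 would become 39 and its advantage would vanish. Evidence on typical gaps is slim, so settle this with your own materials first.

Have three representative subsamples from each pack measured by validated chromatography with a certified standard, confirming recovery and repeatability. Analyse the frozen sprays too. Unless spiked controls were stored with them, a low reading could reflect storage loss, so compare it with the concentration predicted from the pack assay.

Convert the disc weights to deposits, with 1 mg/cm² of a dilute aqueous spray being about 100 L/ha. Recalculate each treatment as measured g/L × measured L/ha, then refit both curves.

Now compare the corrected lethal rates, with confidence intervals, against each other and the field rate. Recommend the second substance as gentler only if its advantage remains. If the samples prove unreliable, repeat the test with assayed products.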